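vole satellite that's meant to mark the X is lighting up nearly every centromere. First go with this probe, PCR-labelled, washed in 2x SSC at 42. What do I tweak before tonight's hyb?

Tighten the wash first, since 2x SSC at 42 °C without formamide leaves probe on related centromeric satellites.

1. Tonight, hybridize in 50% formamide, 2x SSC at 42 °C with half as much probe. Use a male if possible, so you expect one strong signal.
2. Tomorrow, wash duplicate slides in 0.1x SSC for five minutes, one at 55 °C and one at 62 °C. Measure inside the jar.
3. Compare at the same short exposure, because saturation hides X enrichment.

If everything fades together, your PCR product may contain repeats shared across centromeres. Try a cloned, sequenced monomer or an oligo against an X-specific variant, with an X paint as the fallback. You can also rewash today's slide now for a quick preview.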